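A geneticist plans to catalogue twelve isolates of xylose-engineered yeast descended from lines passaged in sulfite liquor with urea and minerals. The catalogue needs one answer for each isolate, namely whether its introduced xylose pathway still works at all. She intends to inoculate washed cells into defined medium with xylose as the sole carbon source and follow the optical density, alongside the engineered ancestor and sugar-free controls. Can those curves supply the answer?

Start from what makes a curve rise. Sustained growth requires carbon, and this medium offers only xylose. To build biomass from it, a cell must import the sugar, convert it to xylulose and feed it into central metabolism. Washing removes carried-over nutrients, and the sugar-free control shows what stored reserves can support. Growth well beyond that control therefore implies a functioning pathway.

Consumption in liquor requires something more, since the pathway must also operate amid acid and inhibitors. Isolates evolved on urea and minerals can grow on clean xylose and yet leave almost all of it in sulfite liquor. Anyone seeking a production strain would thus need to assay sugar in the liquor itself, preferably using lines evolved to high density with yeast extract.

The catalogue, however, asks only about retained capacity. An isolate that grows on clean xylose and fails in liquor still earns a correct "yes". She should run the curves as planned, check that the ancestor grows, and record a working pathway for every isolate that clearly outgrows its control.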